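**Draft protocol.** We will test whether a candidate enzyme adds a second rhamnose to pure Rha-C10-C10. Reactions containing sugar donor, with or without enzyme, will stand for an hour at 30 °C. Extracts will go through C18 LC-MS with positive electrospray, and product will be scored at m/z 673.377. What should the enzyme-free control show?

**Comments.** Abundant starting material meets energetic conditions just before identification. Steps like that can do unrequested chemistry, much as a dye meant for a protein's cysteine also attaches to amines if left overnight.

Your control may therefore show "product", and an inactive enzyme could look active. Electrospray can apparently add rhamnose to mono-rhamnolipids, probably using sugar shed in the source. A weak, exactly coeluting heavier ion is a suspected artifact, and shouldn't be presumed the parent.

1. Overlay m/z 673.377 with the substrate at 527.319.
2. Inject pure substrate at the assay concentration, and look for the heavier ion.
3. Score only a separate, enzyme-dependent peak that matches a di-rhamnolipid standard, normally eluting earlier.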